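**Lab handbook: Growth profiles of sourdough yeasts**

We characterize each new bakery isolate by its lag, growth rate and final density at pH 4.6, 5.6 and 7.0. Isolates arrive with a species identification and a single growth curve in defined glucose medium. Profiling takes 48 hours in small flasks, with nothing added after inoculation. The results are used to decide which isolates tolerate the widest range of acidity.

A growth curve reflects the pH that the yeast creates as it feeds, and ammonium pulls that pH down while urea nudges it up.

1. Dissolve 2.5 g ammonium sulfate and 2.5 g urea per liter. This pairing matters most, because it removes much of the drift without the slow growth that urea alone can cause.
2. Add 20 g/L glucose, any necessary supplements, and 1.7 g/L yeast nitrogen base free of amino acids and ammonium sulfate. Ordinary base would upset the nitrogen balance.
3. Add Na₂HPO₄ and citric acid, respectively, at 9.4 and 5.3 mM for pH 4.6, 11.6 and 4.2 mM for 5.6, or 16.5 and 1.8 mM for 7.0. Go no higher, because about 35 mM in total delays growth at neutrality and would make isolates look intolerant.
4. Correct the pH with either buffer stock, then pass the medium through a sterile filter, since autoclaving breaks down urea.
5. Try each isolate beside an ordinary unbuffered culture, because the recipe is established for only a couple of laboratory strains. Reduce the buffer if lag increases.
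6. Record supernatant pH initially, halfway and at harvest, as it may still slip by up to half a unit.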